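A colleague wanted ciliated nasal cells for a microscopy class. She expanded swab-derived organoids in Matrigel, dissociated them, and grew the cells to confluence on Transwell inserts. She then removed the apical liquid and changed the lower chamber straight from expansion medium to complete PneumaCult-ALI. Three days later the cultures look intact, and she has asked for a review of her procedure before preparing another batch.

Her direct switch is appropriate. Trouble arises when nasal organoids differentiate as solid spheres in Matrigel, where inward-facing cilia probably lack room. Those may need four days in growth-factor-free Advanced DMEM/F-12 to open lumens, although results vary between labs and anyone trying it should include directly switched controls. Her cells are on Transwell inserts, so their apical surface already faces open space. She should continue normal feeding, check for beating across whole inserts as they mature, confirm with acetylated tubulin staining, and prepare the next batch the same way.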